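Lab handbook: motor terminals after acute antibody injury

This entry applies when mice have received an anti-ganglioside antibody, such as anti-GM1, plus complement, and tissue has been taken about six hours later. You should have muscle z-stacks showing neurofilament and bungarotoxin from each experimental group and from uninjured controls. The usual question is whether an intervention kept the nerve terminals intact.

Judge preservation by branch continuity. Damaged neurofilament may linger as stained fragments, which intensity measurements and positive counts mistake for healthy axon.

1. Run an injured-versus-uninjured pilot for every new antibody, strain, dose or time point, then freeze your criteria. Evidence on when fragments persist is sparse, and signal measurements suffice where staining disappears.
2. Choose at least 100 endplates per animal from bungarotoxin alone, because viewing axons biases selection.
3. Working blind, label terminals normal (continuous, well-defined branches), fragmented (separate pieces or puncta) or absent (background only). Blinding keeps expectations out of a visual judgement.
4. Review gaps through the stack, because projection can mask them and sectioning can introduce them.
5. Compute 100 × normal / all scored terminals as each animal's primary outcome. Never merge fragmented with normal, since doing so hides the injury again.
6. Report every category, because breakage and loss are different findings.
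7. Check uninjured scores, a second blinded scorer, antibody binding, complement deposition and breathing. These help distinguish real protection from scoring error or unequal exposure.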